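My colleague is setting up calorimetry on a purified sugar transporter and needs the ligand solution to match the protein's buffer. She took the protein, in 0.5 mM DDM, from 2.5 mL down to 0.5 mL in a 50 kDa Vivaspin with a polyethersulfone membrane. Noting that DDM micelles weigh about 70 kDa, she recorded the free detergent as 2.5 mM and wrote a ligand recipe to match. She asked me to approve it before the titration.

The recipe probably creates a mismatch, because micelle mass and cutoff do not predict retention. Dilute DDM passes almost freely through this device, although it accumulates on 50 kDa cellulose or 30 kDa polyethersulfone. She should use free DDM = initial × [1 + cf × (n − 1)], where n is the fold concentration and cf is an empirical retention factor. Here cf is near zero, so the ligand needs about 0.5 mM. Factors are only lightly replicated, and protein can raise them, so she should assay a buffer-only spin and, ideally, her sample.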